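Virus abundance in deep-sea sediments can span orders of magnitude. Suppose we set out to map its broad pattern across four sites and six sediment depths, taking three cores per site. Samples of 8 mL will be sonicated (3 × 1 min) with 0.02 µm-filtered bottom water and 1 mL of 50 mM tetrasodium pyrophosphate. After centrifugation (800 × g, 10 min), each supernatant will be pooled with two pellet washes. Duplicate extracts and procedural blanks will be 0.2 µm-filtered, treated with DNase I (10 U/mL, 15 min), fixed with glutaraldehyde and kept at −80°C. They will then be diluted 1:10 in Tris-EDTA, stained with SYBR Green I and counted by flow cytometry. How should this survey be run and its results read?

Recovery is the first consideration. Filtered bottom water avoids osmotic shock and adds no viruses. Pyrophosphate and sonication release particles, although sonication also heats them and should be done on ice. Centrifugation at 800 × g leaves free viruses suspended, and the washes recover many trapped in the pellet. The filter and tube walls remove some, including the largest viruses. Recovery might vary roughly twofold among sediments, well short of what would erase differences of orders of magnitude.

Next comes interference between reagents. Pyrophosphate binds the magnesium and calcium that DNase needs, but seawater supplies these in excess. Salt slows the enzyme, so some free DNA may survive, although short fragments fluoresce too weakly to count. Glutaraldehyde should inactivate the DNase before staining exposes viral genomes, and prompt flash-freezing limits storage losses. Tris quenches leftover fixative, while EDTA and dilution reduce the salt effects on SYBR Green. None of this is likely to produce a large site-specific bias.

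Finally, the cytometer could count debris or miss faint viruses. Centrifugation, filtration and gating on green fluorescence with low scatter remove much of the debris, and faint viruses mainly cause a general undercount. Either error would have to vary about tenfold among samples to redraw the broad pattern, which is unlikely except near the detection limit. Procedural blanks contain no sediment, so a few unstained extracts and microscopy comparisons are useful there.

The survey can proceed as designed. Mix sites and depths within batches, stain at 80°C for about ten minutes, and dilute beyond 1:10 whenever rates exceed roughly 1,000 events per second. Subtract blanks, correct for all dilution and pooled volumes, and report extractable virus-like particles per millilitre of sediment on a logarithmic scale, with cores as replicates. Consistent tenfold differences can be read as real, while twofold differences may reflect recovery.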